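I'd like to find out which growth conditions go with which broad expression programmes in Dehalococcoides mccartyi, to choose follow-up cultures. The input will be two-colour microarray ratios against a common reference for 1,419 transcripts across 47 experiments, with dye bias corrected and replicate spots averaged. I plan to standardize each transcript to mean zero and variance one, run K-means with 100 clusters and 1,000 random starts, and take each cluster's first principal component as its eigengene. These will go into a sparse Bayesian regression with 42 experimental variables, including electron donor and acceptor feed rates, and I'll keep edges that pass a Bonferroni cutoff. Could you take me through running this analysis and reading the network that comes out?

The step to think through is the compression, since one eigengene could represent a mixed cluster poorly. Here, though, clusters average about 14 transcripts, and K-means on standardized profiles effectively groups them by correlation. Operons and shared regulation make many profiles redundant, and 47 experiments can span at most 46 independent directions. A few unusual genes will fit badly, but a broad programme is much more likely to be split across several clusters than lost, so 100 is ample.

Keep the random start with the lowest within-cluster sum of squares. Extract each first principal component, record its variance explained, and orient it to correlate positively with the cluster mean so that edge signs are interpretable. Standardize the continuous experimental variables, code categorical ones as indicators, and fit the sparse regression. If you test all 4,200 condition–eigengene pairs at an overall 0.05, the Bonferroni cutoff is about 1.2 × 10⁻⁵.

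A positive edge means that the cluster's expression rises with that variable, given the other retained predictors. Read feed rates that changed together as one group, and treat a missing edge as insufficient evidence. Then annotate the connected clusters, looking for reductive dehalogenases, hydrogenases, ribosomal proteins and stress genes.

Run the analysis as planned, and choose follow-up cultures that separately vary the conditions with the strongest edges to several functionally coherent clusters.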